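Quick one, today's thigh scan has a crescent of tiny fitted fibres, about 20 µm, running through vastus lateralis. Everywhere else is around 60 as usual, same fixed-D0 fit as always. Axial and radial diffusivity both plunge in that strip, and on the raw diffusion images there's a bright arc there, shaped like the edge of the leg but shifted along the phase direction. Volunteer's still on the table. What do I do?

That's almost certainly unsuppressed subcutaneous fat shifted onto the muscle. Fat barely diffuses, so it fits as tiny fibres.

1. Check fat suppression is on, reshim over the thigh and confirm the centre frequency is on water.
2. Repeat one diffusion-weighted volume and look for the arc.
3. If it persists, try SPAIR or water excitation, adding slice gradient reversal if available, or put a saturation band over that fat.
4. If it's still there, reverse the phase-encode polarity. Fat will jump the other way, confirming the cause and probably clearing vastus lateralis, but check where it lands.
5. Once it's clean, reacquire every diffusion time with those settings.

If time runs out, mask the crescent with a small margin at all diffusion times. The unaffected muscle should be usable.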